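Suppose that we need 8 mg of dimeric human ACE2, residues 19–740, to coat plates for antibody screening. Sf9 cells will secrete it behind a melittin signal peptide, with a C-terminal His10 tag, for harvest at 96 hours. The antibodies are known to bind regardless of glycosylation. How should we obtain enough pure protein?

Insect glycans are the usual worry, but these antibodies ignore them. More important is that an active enzyme will spend days beside something it could alter. Such mixtures keep reacting, so the starting form dwindles and its products accumulate. Even frozen water extracts of dried blood can gain the metabolite NAD+, probably because surviving enzymes make it from related compounds.

ACE2 is a zinc carboxypeptidase, which trims C-terminal residues, and that is where our tag sits. The wild type is secreted normally but loses much of its tag during culture, probably by self-digestion. Poor nickel capture then passes for poor expression.

Since coating plates requires no activity, introduce T371W, which obstructs the substrate pocket and preserves both tag and dimer. Expect about 10 mg/L, so grow one to two litres. Leave out EDTA, which also protects the tag but gives 1 mg/L or less. Confirm in a pilot that the supernatant blots strongly with both anti-ACE2 and anti-His.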